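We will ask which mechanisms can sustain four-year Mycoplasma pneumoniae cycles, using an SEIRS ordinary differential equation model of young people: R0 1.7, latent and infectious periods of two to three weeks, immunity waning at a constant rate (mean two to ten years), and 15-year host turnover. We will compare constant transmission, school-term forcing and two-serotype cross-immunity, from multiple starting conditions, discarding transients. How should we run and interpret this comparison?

We need to distinguish a model's natural period from its ability to sustain oscillation. With a generation time of about five weeks, R0 of 1.7 and the stated waning and turnover, the natural period is roughly three to six years. Four-year waves will therefore be easy to produce as transients.

Their persistence depends on an assumption shared by all three variants. Constant-rate waning makes the duration of immunity exponential, so some people lose protection almost immediately and others keep it for decades. Those infected in one epidemic return to the susceptible pool in a trickle, which damps the next wave. With constant transmission, oscillations will fade over years to decades, leaving a steady endemic level. Changing the mean duration will not rescue them.

School-term forcing should mostly give annual cycles, although strong forcing may lock onto multi-year cycles in limited parameter regions. Simple cross-immunity will also tend to give damped oscillations, with exceptions depending on how it is formulated. We could thus conclude that cycles need strong forcing or serotype interaction, when we had excluded a simpler cause by construction. If immunity lasts a similar time in most people, they become susceptible together, and that delayed feedback can sustain cycles unaided.

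We should therefore split the recovered class into sequential stages, varying their number from one to several dozen at a fixed mean duration, and cross this with all three variants. For each, we will record late-time amplitude and period, check equilibrium stability or the stability of the annual cycle, and map how much of the parameter range gives four-year cycles. A stochastic version will test whether chance keeps damped waves going.

As written, the comparison shows only what works under exponential immunity. The spread of immune duration must be tested as a mechanism in its own right before we call any other mechanism necessary.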